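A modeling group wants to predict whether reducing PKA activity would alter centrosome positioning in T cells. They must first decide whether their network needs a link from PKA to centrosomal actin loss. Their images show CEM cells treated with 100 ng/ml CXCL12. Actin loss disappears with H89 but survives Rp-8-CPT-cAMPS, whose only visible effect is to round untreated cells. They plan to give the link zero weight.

To first approximation, the drug's effect equals link weight multiplied by the PKA activity removed. No effect therefore implies zero weight only if activity actually fell.

The Rp compound removes less activity as competing cAMP accumulates, and CXCL12 promptly generates cAMP here, partly through calcium, despite engaging Gi. Dismissing H89 as nonspecific could thus delete a real link and corrupt every positioning prediction.

Before fitting, repeat at 25 ng/ml with identical antagonist treatment, matched unstimulated baselines and a clear vehicle response. If inhibition emerges, provisionally retain the link. Competition remains an inference, so measure the activity removed using a PKA reporter.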